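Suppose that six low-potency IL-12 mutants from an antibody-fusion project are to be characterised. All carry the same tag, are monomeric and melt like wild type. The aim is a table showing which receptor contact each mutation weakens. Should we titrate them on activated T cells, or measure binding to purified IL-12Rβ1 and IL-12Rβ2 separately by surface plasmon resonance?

Gross misfolding is the usual worry, but normal melting and monomeric behaviour make it unlikely.

A subtler objection is that the second method dismantles the receptor. Parts tested alone can understate binding to the whole, where one contact covers for another. Thus a p35 mutant can bind IL-12Rβ2 poorly, still attach to cells, probably through p40, and gain almost nothing from antibody targeting. Candidates for targeting must therefore be chosen for lost cell binding.

That error, however, requires using one chain to predict behaviour on a cell. Our table asks only where each defect lies, and separate chains answer exactly that, whereas cells would blend the two contacts. Choose surface plasmon resonance. Titrate each mutant against each chain alongside wild type, and tabulate the change in affinity.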